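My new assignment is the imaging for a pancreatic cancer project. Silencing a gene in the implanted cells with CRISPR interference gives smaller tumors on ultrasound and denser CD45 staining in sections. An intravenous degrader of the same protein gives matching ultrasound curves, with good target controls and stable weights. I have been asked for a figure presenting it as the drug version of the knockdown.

Ultrasound cannot tell me why growth slowed. The degrader also reaches immune cells, so it could pass those controls while emptying tumors of leukocytes. I will count CD45+ cells per square millimeter around day five. I will also request both interventions in normal and Rag2-deficient mice, calculate volume ratios against controls, and test the host interaction on log volumes. If only the degrader lowers infiltration, or only it works without lymphocytes, my figure cannot equate them. Evidence for such mismatches is mixed, so I must check our model.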